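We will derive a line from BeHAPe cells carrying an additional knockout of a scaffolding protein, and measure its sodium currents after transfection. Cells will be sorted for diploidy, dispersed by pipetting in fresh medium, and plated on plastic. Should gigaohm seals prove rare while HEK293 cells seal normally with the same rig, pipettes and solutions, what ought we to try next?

**Reviewer's comment:** Faulty equipment or solutions would be the usual suspects, but normal HEK293 seals would clear them. I would turn to what the cells undergo between flask and microscope. A mutant can react badly to treatment that ordinary cells tolerate, and the damage then passes for an inherent property. Candida lacking trehalose, for example, dies during routine dilution in saline, probably from osmotic shock, and so gives misleadingly low counts.

The corresponding step here is dispersal. BeHAPe cells bleb after shear or resuspension in fresh medium, which obstructs sealing. This probably reflects an off-target mutation that a daughter line would inherit. That remains a suspicion for the new line, but overlooking it could lead you to blame the scaffolding protein for a defective membrane.

Look for blebs, then try the BeHAPe procedure, which has qualitative support as a partial remedy. Well ahead, hold a confluent culture for a further week and filter its medium at 0.22 µm. The day before recording, lift with Versene, resuspend in this conditioned medium, and pass through 10 µm mesh, pipetting sparingly. Plate in the same medium beside a conventionally prepared sample. If handling is responsible, more cells should be smooth and sealable, provided each dish is used within about 30 minutes in bath solution.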